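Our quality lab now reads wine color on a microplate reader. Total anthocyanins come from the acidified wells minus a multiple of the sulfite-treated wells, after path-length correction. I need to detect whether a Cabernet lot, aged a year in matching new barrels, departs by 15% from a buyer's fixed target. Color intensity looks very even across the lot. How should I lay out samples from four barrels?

Filling the plate with replicates is the natural first move, but wells cannot replace barrels. In aged wine, your subtraction leaves little remainder, so its between-barrel coefficient of variation (CV) can be tenfold that of color intensity. At a CV of 37%, 80% power at 5% significance takes (2.8 × 37/15)², or about 48 barrels.

First split samples from individual barrels between your assay and either a pH-differential assay or liquid chromatography. Those can give CVs of 3–10%, for unknown reasons and on sparse evidence. Then recalculate using the CV you find.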